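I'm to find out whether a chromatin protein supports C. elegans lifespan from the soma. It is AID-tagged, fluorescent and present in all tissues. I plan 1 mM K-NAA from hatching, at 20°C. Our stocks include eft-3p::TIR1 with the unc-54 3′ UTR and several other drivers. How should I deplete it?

Choosing eft-3p would let one tool's reputation define which cells I alter. Selectivity shown in one setting can fail in another. The dye QUMA-1 picks out folded RNA in human cells, yet in malaria parasites much of its signal comes from DNA.

Here the unintended recipient would be the germ line, which influences ageing. I could credit its contribution to the soma.

This driver can strongly deplete germline protein under auxin, probably through weak TIR1 expression there. Labs' results differ, so I must check. I'll measure germ-cell fluorescence under my exact treatment, subtract untagged background, and compare with tagged worms lacking TIR1. I'll also run lifespans with germline-only sun-1p and intestinal ges-1p drivers, imaging both. I'll claim somatic action only where lifespan shortens while germline protein stays intact.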